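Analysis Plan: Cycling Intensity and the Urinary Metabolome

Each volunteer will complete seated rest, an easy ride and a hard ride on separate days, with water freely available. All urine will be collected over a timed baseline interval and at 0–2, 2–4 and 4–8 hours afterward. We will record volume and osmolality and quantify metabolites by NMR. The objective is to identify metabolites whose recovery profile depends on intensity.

Raw concentrations will pass two eligibility checks, for measurability and for dilution behavior, before any normalization. Riders may drink most after the hard ride. Should their osmolality fall to a third of baseline, dividing an unchanging signal by it would produce a threefold rise that we could mistake for an intensity effect.

1. We will review assignments and fits in the lowest-osmolality spectra, where software may be fitting noise. Values below the quantification limit will be counted in all twelve combinations of session and interval. A metabolite that becomes broadly unreliable will be excluded or confined to contrasts in which it is measurable, however good its baseline.

2. Where low values are sparse, they will be retained as measured and flagged. True nondetects will enter the model as censored. No constant will be substituted, since division would give it the shape of the hydration curve, inverted.

3. We will plot and regress log concentration on log osmolality. A slope near one will support division, while a slope near zero with little spread in concentration will count against it. Fits will be repeated within session and interval, because real release during dilute periods can flatten the overall slope. As no validated cutoff exists, decisions will take account of confidence intervals and assay precision.

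4. Metabolites that do not follow dilution will leave the normalized dataset, with reasons listed. Those of biological interest will be examined undivided.

5. Remaining concentrations in µmol/L will be divided by osmolality in mOsm/kg, yielding approximately µmol/mOsm. Their logarithms will be modeled on session, interval and their interaction, with a random effect for participant.

6. Any profile resembling reciprocal osmolality will be reinspected. We will also calculate excreted µmol as concentration times volume in liters and compare matching intervals between sessions, reporting where normalized differences are not borne out.

The panel may shrink substantially. This screen has not been benchmarked, so we will publish the counts and plots behind each exclusion.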